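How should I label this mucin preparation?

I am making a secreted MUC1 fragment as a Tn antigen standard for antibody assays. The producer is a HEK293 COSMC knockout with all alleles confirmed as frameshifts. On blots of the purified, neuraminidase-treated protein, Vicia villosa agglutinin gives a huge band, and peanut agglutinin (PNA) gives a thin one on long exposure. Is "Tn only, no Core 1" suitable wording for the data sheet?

That thin PNA band comes from a producer whose synthase gene, C1GALT1, is still intact. It may be genuine Core 1, since the presumed pseudogene COSMC2 seems to substitute weakly for COSMC, however clean your frameshifts are.

Blot equal amounts of your fragment and one made in C1GALT1-knockout cells, matching neuraminidase treatment and exposure. Extra signal in yours probably means Core 1. Write "Core 1 strongly reduced," or switch producers and verify absence. Support for the backup comes only from lectins, so establishing your protein's actual glycans would take mass spectrometry.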